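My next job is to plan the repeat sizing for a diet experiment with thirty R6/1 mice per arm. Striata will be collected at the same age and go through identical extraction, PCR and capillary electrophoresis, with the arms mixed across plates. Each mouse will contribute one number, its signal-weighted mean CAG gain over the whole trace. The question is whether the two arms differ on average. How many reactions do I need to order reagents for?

I should run one PCR per mouse and compare the groups in the ordinary way.

I do pause over expanded striatal DNA, because its local peaks come out at somewhat different heights and positions when the same extract is amplified again. If I were being asked for a table of each mouse's peaks, I would start by measuring that scatter in six to eight reactions from one extract.

But here each trace becomes a single mean, and the conclusion concerns thirty mice against thirty. I never have to identify a peak or match it between animals. Whatever variation the reaction adds to a mouse's value is already part of the spread within its arm, so it will be included in the standard error of the group difference. Both arms get the same processing and share plates, which guards against a technical offset between them.

I will order for sixty reactions plus controls, apply one signal threshold throughout, and report the difference in mean expansion with its confidence interval, treating the mouse as the unit.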